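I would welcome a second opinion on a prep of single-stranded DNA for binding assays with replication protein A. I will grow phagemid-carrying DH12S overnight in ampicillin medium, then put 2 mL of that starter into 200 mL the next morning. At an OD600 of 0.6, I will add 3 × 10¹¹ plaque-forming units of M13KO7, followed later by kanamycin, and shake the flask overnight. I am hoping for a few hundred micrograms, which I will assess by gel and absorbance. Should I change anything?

Expanding a starter into a large flask is routine, and it goes wrong when the starter has already received helper. Diluting infected DH12S can abolish the ssDNA yield, and adding helper at an OD600 of only 0.05–0.1 lowers it several-fold. Labs differ in what they see here, so a protocol with either step deserves a small side-by-side test against dense, undiluted infection.

Your starter, though, carries only the phagemid. The hundredfold dilution comes before any helper is added, and the cells are then infected at 0.6 in their final volume. That is where the yield levels off, so your expansion is fine.

Your dose is also right, at about three plaque-forming units per cell. It will infect nearly the whole culture, and more would gain you nothing. A flask of this size can give over 300 µg, which makes your target realistic.

In the morning, clear the supernatant, precipitate the particles, digest them with proteinase K, and purify the DNA. Confirm your own yield by gel and absorbance, as you intended. Set up the starter tonight and run the prep as written.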